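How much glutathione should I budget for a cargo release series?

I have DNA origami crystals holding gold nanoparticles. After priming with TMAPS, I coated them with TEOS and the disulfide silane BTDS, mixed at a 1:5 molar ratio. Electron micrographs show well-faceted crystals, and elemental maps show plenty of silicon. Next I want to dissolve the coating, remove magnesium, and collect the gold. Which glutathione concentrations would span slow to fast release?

Best answer: Remake the crystals before planning the series, because this coating will probably survive glutathione. Even as the minor ingredient, TEOS likely builds an uncleavable network before the bulkier BTDS is incorporated. Omit TEOS and compensate with more precursor. For 40 µL of primed crystals (30 nM monomers), add about 1.9 µL of undiluted BTDS, warm from 4°C to room temperature over eight hours, and shake overnight. Evidence is thin and labs disagree, so first check that magnesium removal breaks up your crystals only after three hours in fresh 10 mM glutathione.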